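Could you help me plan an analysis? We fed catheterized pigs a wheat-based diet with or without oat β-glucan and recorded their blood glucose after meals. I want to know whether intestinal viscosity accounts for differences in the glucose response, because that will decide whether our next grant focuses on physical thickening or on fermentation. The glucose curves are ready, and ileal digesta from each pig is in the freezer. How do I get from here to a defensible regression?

Ordinarily you would regress glucose response on the viscosity of thawed supernatant, but that predictor may have lost almost all its β-glucan signal in the freezer. Supplemented pigs can read just like controls, and you could abandon thickening as an explanation because of how the tubes were stored. Secure the measurement first.

1. Thaw and homogenize the digesta, saving some whole. Clarify the rest at 12,000 × g for 10 minutes and make two aliquots of each supernatant.
2. Give one aliquot 10 minutes at 80°C in a closed tube, then mix and cool it. Keep its partner unheated. This matters most, as heat can expose a tenfold or much greater difference between diets. Include every control pig, since their values roughly double too.
3. Read all aliquots at fixed settings, for example 20°C and 129 s⁻¹. Have a cone available for samples over a hundred times thicker than their partners.
4. Tabulate both readings, and estimate the diet effect by subtracting heated control viscosity from heated β-glucan viscosity.
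5. Regress the area under the glucose curve on log heated viscosity. Examine the relationship within diets as well, since a pooled slope could reflect any difference between the groups.

Heat probably redissolves aggregates, but this has not been shown, and the following safeguards are unvalidated. Before the full run, compare heating before and after centrifugation, then commit to one sequence. Spinning first may lose aggregates, whereas heating first may extract previously undissolved polymer. Check that lichenase thins a heated, cooled aliquot toward control levels. If you can obtain new digesta, measure it fresh, freeze it, and express both stored readings as fractions of the fresh one.

In the grant, call your predictor recoverable thickening capacity. It omits insoluble particles and may not equal viscosity in the intestine, which is better assessed fresh and unheated. An association would support thickening without proving cause.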